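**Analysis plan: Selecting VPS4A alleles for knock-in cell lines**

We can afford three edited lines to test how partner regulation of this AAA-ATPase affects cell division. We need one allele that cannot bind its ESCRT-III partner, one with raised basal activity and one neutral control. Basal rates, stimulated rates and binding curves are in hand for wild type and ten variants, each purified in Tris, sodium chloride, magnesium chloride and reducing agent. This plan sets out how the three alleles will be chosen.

Selection will wait for a second purification condition. The current proteins were all made without nucleotide, which can create an apparent binding defect or mask raised activity. Adding ATP shortly before measurement may leave those effects intact, so any of our three lines could carry a misclassified allele.

After a pilot, needed because the supporting evidence covers only one enzyme, every harvest will be halved before lysis, including wild type. One half will have 1 mM ADP throughout all purification buffers, and the other will have none, with other components unchanged.

We will record yields, quantify by Bradford and equalise assay ADP, calculating carryover as buffer concentration divided by dilution factor. We will then remeasure basal and partner-saturated rates, their ratio, and binding and dissociation with ATP matched between sample and running buffer. Wild type from the same condition will be the reference.

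An allele qualifies only if its classification holds in both conditions across independent preparations. Binding in either disqualifies a proposed nonbinder, and a defect in either disqualifies the neutral control. Discordant variants will be reported with both results.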